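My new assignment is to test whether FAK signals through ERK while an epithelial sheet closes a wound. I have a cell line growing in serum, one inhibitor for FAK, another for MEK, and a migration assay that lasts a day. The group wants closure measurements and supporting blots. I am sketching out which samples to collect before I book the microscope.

These data come from cells that keep adjusting to the drug. Closure accumulates all day, whereas a lysate captures one moment. I might expect FAK blockade to lower ERK phosphorylation, or serum to cushion it, but I also have to allow for a rise. In Caco-2 cells, phospho-ERK can exceed control within an hour and be around twice control a day later, with FAK phosphorylation and migration both down. Experience elsewhere is mixed, including reductions and no response, so only my own cultures can settle the direction.

I'll therefore take one-hour and endpoint samples, each beside a vehicle control, and probe both kinases under both drugs. My readout will be treated phospho/total over vehicle phospho/total, with two-sided tests and replication based on a pilot. For evidence of FAK blockade, I'll look to pY397.

If suppression turns into rebound, I'll sample between those times and compare closure interval by interval. If I see overshoot, feedback remains a guess. I'd want a dose series plus knockdown or an unrelated inhibitor before calling the effect on-target.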